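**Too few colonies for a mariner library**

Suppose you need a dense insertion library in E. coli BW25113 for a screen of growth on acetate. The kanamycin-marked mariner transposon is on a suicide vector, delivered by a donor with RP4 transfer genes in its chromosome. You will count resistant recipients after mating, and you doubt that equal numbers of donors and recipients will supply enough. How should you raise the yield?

The usual fix is to add donors, but ten per recipient leave far fewer recipients able to form colonies and can give you fewer mutants. The vector lacks entry exclusion, the block to repeated mating, so the donors' transfer machinery harms the recipients, probably fatally. Scoring the resistant fraction of survivors conceals this loss.

Change the vector first.

1. Clone the RP4 exclusion gene trbK inside the transposon, behind promoter BBa_J23108 and a ribosome-binding site designed for 50,000 arbitrary units in the De Novo DNA calculator.
2. Mate at ten donors per recipient on LB agar for 5 hours at 30°C.
3. Counterselect donors and count resistant recipients per mating. Sequence the library to count unique insertions, since colonies can be siblings.

Expect roughly thirty times as many mutants as the standard vector gives at this ratio, although they make up a smaller share of survivors. The mutants retain trbK, which could affect fitness or hinder later RP4 matings. The gain is established only up to 10:1, so stay within that ratio and judge each mating by its total mutants.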